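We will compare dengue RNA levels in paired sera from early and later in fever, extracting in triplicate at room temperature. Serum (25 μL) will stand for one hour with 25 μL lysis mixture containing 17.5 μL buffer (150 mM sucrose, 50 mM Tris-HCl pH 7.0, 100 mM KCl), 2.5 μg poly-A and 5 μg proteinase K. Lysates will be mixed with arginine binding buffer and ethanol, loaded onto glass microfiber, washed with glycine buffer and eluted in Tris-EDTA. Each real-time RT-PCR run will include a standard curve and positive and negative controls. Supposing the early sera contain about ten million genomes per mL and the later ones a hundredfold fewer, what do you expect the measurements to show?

The early sera should read about a hundredfold higher, crossing threshold roughly 6.6 cycles sooner. Each extraction starts with about 250,000 genomes for early sera and 2,500 for later ones, so both should be measurable after ordinary recovery losses, with somewhat more scatter at the lower level.

Could an hour in this mild mixture let serum ribonucleases destroy released RNA? Proteinase K, at 100 μg/mL, digests nucleases while opening virions, carrier poly-A offers some protection, and a short amplicon tolerates partial fragmentation. Both sera also receive the same incubation, so any fractional loss should largely cancel. Distorting the comparison would require very different losses within a pair, which nothing here suggests. The incubation can stay as planned.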